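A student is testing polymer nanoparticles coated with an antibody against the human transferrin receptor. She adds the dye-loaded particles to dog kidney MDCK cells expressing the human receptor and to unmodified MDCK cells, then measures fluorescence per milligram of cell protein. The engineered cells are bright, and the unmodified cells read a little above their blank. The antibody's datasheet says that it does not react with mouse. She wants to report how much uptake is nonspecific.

**Question 1. Can she use the unmodified cells as her measure of nonspecific uptake?**

She cannot do so yet. MDCK cells have their own transferrin receptor, and an antibody that misses the mouse protein may still recognize the dog ortholog. The same concern applies to cetuximab, which misses mouse EGFR but probably recognizes hamster EGFR. If the dog receptor takes up her particles, the parental reading overstates background, and subtracting it understates receptor-dependent uptake.

**Question 2. What should she measure and calculate?**

She should block the receptor within each line, as follows.

1. Give both lines vehicle, particles alone, and particles plus excess free antibody against the same epitope.
2. Add the free antibody an hour before the particles and leave it in, using a concentration at which inhibition has plateaued.
3. Normalize to protein and subtract each line's vehicle blank, giving U for unblocked wells and B for blocked wells.
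4. Calculate receptor-dependent uptake as U − B and its share as (U − B)/U.

The background she wants is B in the engineered cells. A reproducibly positive U − B in the unmodified cells suggests uptake through the dog receptor. Subtracting one line from the other estimates only what the human receptor adds.

**Question 3. How can she check her interpretation?**

An isotype antibody should leave uptake unchanged, and blocked readings should approach those from particles coated with an irrelevant antibody. She should also stain unmodified cells with her targeting antibody. Staining and blocking would support a role for the dog receptor, although confirmation takes a knockdown or knockout. Without these checks, she should call the parental signal "independent of the human receptor."

Cross-reaction must be tested for each antibody and host. If blocking does nothing in the unmodified cells and both lines have similar nonspecific uptake, ordinary parental subtraction is reasonable.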